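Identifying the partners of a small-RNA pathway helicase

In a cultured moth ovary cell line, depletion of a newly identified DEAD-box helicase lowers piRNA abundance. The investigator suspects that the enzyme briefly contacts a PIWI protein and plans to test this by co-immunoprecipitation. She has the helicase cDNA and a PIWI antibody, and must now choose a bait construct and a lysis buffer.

This helicase has no validated trapping mutant. Importing Vasa's motif II E→Q substitution could weaken PIWI binding even if RNA remains clamped. She should therefore tag the wild type, then lyse and wash with 1 mM EDTA, omitting magnesium and ATP, to stall hydrolysis after complexes have formed. Parallel samples should contain magnesium alone and magnesium plus ATP or AMP-PNP, since nucleotide promotes some associations and breaks others. Chelation is established for few helicases, so the deciding measurement is the PIWI-to-bait signal ratio in each buffer, judged against a negative control.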